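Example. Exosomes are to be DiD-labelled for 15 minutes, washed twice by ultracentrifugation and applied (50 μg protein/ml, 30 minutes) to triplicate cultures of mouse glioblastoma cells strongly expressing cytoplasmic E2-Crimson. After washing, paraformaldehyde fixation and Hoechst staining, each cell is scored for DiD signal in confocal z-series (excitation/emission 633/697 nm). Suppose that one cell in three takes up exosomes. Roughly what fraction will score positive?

The score depends on everything in the cell that emits near 697 nm under 633 nm light. Hoechst is not excited there, and paraformaldehyde adds little far-red background. Bleed-through from a green reporter such as GFP would be negligible too, but your reporter is E2-Crimson. It has excitation and emission peaks near 611 and 646 nm, absorbs well at 633 nm, and has an emission tail extending through your detection region. It also generally stays fluorescent after paraformaldehyde fixation.

To interfere, that tail only has to rival the DiD delivered in 30 minutes. A strongly expressed protein filling the cytoplasm should readily do so. Bright DiD puncta might stand above the diffuse signal, but weak ones will be buried, and optical sectioning cannot separate two emitters in the same place.

DiD can also form aggregates that pellet with exosomes through both washes and label cells. That could inflate a true one-third, but it is secondary to a signal already present in every cell.

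Expect nearly 100% of cells to score positive, including cells given no exosomes. Raising the threshold would discard real uptake as well. Image untreated E2-Crimson cells at identical settings first, then switch to a well-separated exosome label such as green PKH67, or use recipients without E2-Crimson. Include a dye-only preparation taken through the same spins. If you must keep this pair, you will need spectral unmixing validated with single-label controls.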